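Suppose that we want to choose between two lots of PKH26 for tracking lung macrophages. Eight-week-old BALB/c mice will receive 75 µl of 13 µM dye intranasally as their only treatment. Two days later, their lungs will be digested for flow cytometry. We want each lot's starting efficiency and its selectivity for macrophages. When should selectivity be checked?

Judging a label at a single harvest invites the objection that something came and went beforehand. That requires an event to set a passing change in motion, and an unsampled stretch in which it can fade. A two-week dust mite experiment supplies both. Dendritic cells can turn PKH26-positive during the challenges, possibly by engulfing labeled cells, so that model needs a check in exposed mice during the challenge week.

These mice, however, receive nothing but dye and are examined soon afterward. There is no allergic episode to overlook, and an early harvest directly measures the starting state.

Check selectivity at the planned harvest, in the same lungs. Set thresholds with an undyed mouse, and gate dendritic cells, monocytes, eosinophils and neutrophils as usual. Score alveolar and interstitial macrophages separately. Around four-fifths of each may be labeled, so count interstitial labeling as part of each lot's efficiency.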